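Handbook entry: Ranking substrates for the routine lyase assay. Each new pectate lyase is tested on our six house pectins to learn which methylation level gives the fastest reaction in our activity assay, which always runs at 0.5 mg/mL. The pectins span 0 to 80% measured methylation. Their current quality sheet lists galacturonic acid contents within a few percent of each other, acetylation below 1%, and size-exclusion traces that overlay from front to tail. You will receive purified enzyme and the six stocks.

Plot rate against degree of methylation (DM) and read off the best substrate. Such a plot can mislead when pectins differ in chain length, since many lyases work faster on shorter material. The house pectins have overlaying traces, so size cannot explain differences among them, and no larger panel or adjustment is needed.

1. Match the stock lot numbers to the quality sheet and copy the measured DM values. These will form your horizontal axis.

2. Prepare each pectin at a final 0.5 mg/mL in pH 8 buffer with 1 mM calcium. Use one batch of buffer, because both pH and calcium affect the rate.

3. Bring the solutions to assay temperature in a UV-transparent plate. Ordinary polystyrene absorbs too strongly at the wavelength you need.

4. Set up three reaction wells and an enzyme-free blank for each pectin. The replicates show pipetting scatter, and the blank reveals drift.

5. Add equal amounts of enzyme and follow absorbance at 235 nm, where the unsaturated product absorbs.

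6. Take the early, straight part of each trace and subtract the blank slope. If traces bend immediately, dilute the enzyme and repeat the set, since curvature understates the faster rates.

7. Plot mean rate against DM with the replicates visible. Do not force a straight line, because the best level may be intermediate.

8. Select the fastest pectin, treating differences within the scatter as ties. Record it as the preferred substrate at 0.5 mg/mL and attach the quality sheet. Rankings can change with concentration, but you have measured at the only concentration this assay uses, so the result answers the question directly.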